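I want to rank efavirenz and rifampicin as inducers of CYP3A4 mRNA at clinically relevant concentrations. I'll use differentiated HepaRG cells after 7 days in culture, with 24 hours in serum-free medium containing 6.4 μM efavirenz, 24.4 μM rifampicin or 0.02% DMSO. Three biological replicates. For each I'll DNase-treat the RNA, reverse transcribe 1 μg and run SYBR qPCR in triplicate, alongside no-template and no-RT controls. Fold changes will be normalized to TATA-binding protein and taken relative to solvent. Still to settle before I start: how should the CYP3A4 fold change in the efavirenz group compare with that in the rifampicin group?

Both drugs induce CYP3A4 through nuclear receptors that differentiated HepaRG cells retain. Rifampicin is a strong PXR agonist and should be near its maximal effect at 24.4 μM. Efavirenz activates CAR and, more weakly, PXR, and 6.4 μM is probably submaximal for CYP3A4. Twenty-four hours is sufficient for a clear mRNA response.

The main concern is protein binding. These concentrations resemble total plasma levels, but efavirenz is more than 99% bound in plasma, compared with about 80% for rifampicin. Unless albumin is added, serum-free medium could therefore exaggerate free exposure roughly a hundredfold or more for efavirenz, but only about fivefold for rifampicin. This will probably narrow the gap. Reversing the order would require efavirenz to outperform a nearly saturating strong agonist, which is unlikely.

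Rifampicin should therefore give the larger fold change. Rough expectations are tens of fold for rifampicin and several-fold to around fifteenfold for efavirenz, with both depending heavily on basal expression in the low-DMSO control. The ranking should match the clinical one, although the ratio between the responses should not be taken as their relative strength in patients.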